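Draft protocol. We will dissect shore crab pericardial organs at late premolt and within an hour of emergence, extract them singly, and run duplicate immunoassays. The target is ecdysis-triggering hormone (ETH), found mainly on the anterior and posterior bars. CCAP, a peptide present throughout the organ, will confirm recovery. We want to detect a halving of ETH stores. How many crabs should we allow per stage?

Comments. The sample size depends on a collection step that can miss one particular part of the material. When that part is rich in the target, totals come out low while the rest of the sample looks normal. Marine microbes caught on a filter are an example: the smallest slip through, and filtering more replicates only repeats their underrepresentation.

Here the part that escapes is the bars. Around the molt, the organs are nearly transparent and extremely fragile. Any extra tearing at emergence would look like release, and more crabs would simply make that error more convincing.

Losing the ETH-rich regions can by itself imitate roughly 95% depletion, far more than the halving you seek. CCAP will hardly register the damage, since a control reports recovery only for the places it occupies. Your sample size must therefore count intact organs.

1. Run a pilot at both stages, scoring the anterior and posterior bars before extraction.
2. Estimate variation between crabs from complete organs only, and use it in the power calculation.
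3. Divide the required number by the fraction of crabs yielding a complete organ at each stage. If half do, collect twice as many.
4. Exclude on anatomy alone, and report exclusions by stage.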